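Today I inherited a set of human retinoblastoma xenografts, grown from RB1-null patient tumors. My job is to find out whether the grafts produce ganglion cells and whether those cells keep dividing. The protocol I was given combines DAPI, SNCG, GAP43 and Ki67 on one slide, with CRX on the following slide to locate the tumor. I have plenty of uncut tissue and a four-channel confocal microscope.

I notice that CRX sits on a different slide from the cells I will count. Dividing tumor cone precursors can express both SNCG and GAP43, so they could pass as cycling neurons. I will replace GAP43 with CRX, after confirming that CRX labels these tumors and spares normal ganglion cells. Using z-stacks, I will count only SNCG-positive, CRX-negative cells as candidate neurons, tally double-positive cells separately, and score Ki67 within each group. This scheme is unbenchmarked, so I must measure the overlap in these grafts myself.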